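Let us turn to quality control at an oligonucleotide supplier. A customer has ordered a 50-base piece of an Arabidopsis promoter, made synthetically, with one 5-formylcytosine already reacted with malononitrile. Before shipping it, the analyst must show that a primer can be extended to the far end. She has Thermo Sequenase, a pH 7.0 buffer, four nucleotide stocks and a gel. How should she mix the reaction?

She should cut dATP to 37.5 µM and raise dGTP to 150 µM, leaving dCTP and dTTP at 75 µM. You may remember that this adduct reads as T and feel that it needs more A. But under these conditions, A and G compete for that position, and it is after adding A that the enzyme hesitates. More dATP would make a good oligo look truncated. Tilt the competition towards G, allow two hours at 60 °C, and more primers reach the end, although a pause band may persist.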